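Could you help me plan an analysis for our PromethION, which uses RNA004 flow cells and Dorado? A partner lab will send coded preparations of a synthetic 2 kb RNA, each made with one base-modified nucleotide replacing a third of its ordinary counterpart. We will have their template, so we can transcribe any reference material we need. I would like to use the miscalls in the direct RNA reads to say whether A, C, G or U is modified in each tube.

Plan to rank individual positions against unmodified controls. With R9.4.1 pores and Guppy, biotinylated cytidine and pseudouridine both raise pooled mismatches mostly at U, so totals by base can blame U for a modified C. Ranking recovers the right base for both. That is known for one synthetic template, so check it on your platform before reading the coded tubes.

1. Make two independent unmodified preparations and a standard containing one part biotinylated CTP to two parts CTP. Sequence and process them in the same way as the samples.
2. At every position, calculate mismatches / (matches + mismatches).
3. Subtract the control rate at that position. Subtraction is a sensible starting point, though the best normalization is unsettled.
4. Sort the differences and count the reference bases among the highest 100 and lowest 100 positions. The candidate is the base enriched at the top relative to the bottom.
5. Do this first for the standard, and then for one control against the other. Also pool the mismatches by reference base to see how that approach behaves on your system.
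6. If U errors rise in the standard, compare U sites with and without C in your pore's sensing window, matching their baseline error. An excess only near C favors an effect on neighboring calls, so treat hits as windows. A similar excess in both groups favors degradation across the read, so do not locate modifications from U hits.

Keep your conclusions to the identity of the base. Ranking cannot distinguish biotinylated cytidine from m5C or hm5C, and it can mislead if the partner later sends 2′-O-methylated RNA.

If the standard fails to give C, or the two controls produce similar enrichment on their own, send the samples for mass spectrometry. Otherwise, rank each coded sample and report its enriched base as the candidate.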